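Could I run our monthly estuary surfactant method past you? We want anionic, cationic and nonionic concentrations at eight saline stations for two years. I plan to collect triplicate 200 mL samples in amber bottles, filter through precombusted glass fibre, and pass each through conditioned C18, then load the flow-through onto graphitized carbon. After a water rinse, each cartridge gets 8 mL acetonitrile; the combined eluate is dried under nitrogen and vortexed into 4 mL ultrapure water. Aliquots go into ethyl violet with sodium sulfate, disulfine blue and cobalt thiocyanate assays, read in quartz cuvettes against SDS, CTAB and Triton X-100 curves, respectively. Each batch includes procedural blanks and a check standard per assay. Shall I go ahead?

Taking 200 mL down to 4 mL concentrates the sample fiftyfold at best, so it helps to work out what reaches each assay. As rough guesses, an estuary might hold 10 to 100 µg/L of anionics, 1 to 10 of cationics and 1 to 50 of nonionics. Those micrograms should not overload ordinary cartridges, even alongside a milligram or so of natural organic matter. Salt would disturb the dye assays, but your water rinse should remove most of it.

The larger difficulty is that all three classes end up in one extract. Ethyl violet and disulfine blue work by pairing with an oppositely charged surfactant, and anionic and cationic surfactants also pair strongly with each other. With anionics at perhaps tenfold excess, the anionic reading would lose little, but much of the cationic signal could be masked. Apparent cationic trends might then simply mirror anionic ones.

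Recovery could compound this. Cationics stick to glass, filters and residual silanols on C18, while graphitized carbon holds sulfonates tightly, and plain acetonitrile may release neither well. Blanks and single-compound check standards would pass despite both masking and losses.

Sensitivity is also doubtful for nonionics. The whole extract would contain roughly 0.2 to 10 µg before splitting, whereas conventional cobalt thiocyanate assays need tens of micrograms. You could collect two years of nondetects.

I would hold off on routine sampling, since I think misleadingly low cationic values are likely and inadequate nonionic sensitivity is quite possible. First, add an ion-exchange separation so that the charged classes are assayed apart. Second, validate the whole procedure using your freshest and saltiest station waters, spiked before filtration with the three standards, singly and mixed, at realistic levels. Start monitoring only those classes with adequate recovery and detection limits, expressed as dissolved equivalents of their standards.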